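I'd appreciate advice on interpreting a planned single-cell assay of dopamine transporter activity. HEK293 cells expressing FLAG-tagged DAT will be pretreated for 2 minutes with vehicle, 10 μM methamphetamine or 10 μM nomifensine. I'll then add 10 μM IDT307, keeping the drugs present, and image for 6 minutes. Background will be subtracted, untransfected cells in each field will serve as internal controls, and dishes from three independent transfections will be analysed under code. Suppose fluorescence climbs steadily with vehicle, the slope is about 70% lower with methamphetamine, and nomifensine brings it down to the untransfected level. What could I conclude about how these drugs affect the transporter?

Let's follow the dye. Outside the cell, IDT307 barely fluoresces. It enters through DAT, then lights up as it binds intracellular structures, particularly mitochondria. Some enters by other routes, but our untransfected cells measure that, and nomifensine reaching the same floor tells us the extra signal depends on DAT.

Could the drugs change brightness or retention instead of entry? To explain the result, methamphetamine would have to remove most of the signal per dye molecule within minutes. At 10 μM, that much quenching or mitochondrial disruption is unlikely, whereas substantial DAT occupancy is expected. The steady vehicle slope also argues against saturated intracellular binding. IDT307 isn't dopamine, so the exact percentage may differ, but both use the same transport pathway.

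Could dye leave again? Methamphetamine is itself a substrate, so it can compete for entry, depolarise the cell, and promote efflux or internalisation. Our slope combines these effects, with competition probably dominant.

So we can conclude that both drugs reduce DAT-mediated uptake at 10 μM: nomifensine essentially completely, and methamphetamine by about 70%, or somewhat more once we subtract the untransfected slope. This does not by itself distinguish a blocker from a competing substrate, demonstrate release, or rank potency.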